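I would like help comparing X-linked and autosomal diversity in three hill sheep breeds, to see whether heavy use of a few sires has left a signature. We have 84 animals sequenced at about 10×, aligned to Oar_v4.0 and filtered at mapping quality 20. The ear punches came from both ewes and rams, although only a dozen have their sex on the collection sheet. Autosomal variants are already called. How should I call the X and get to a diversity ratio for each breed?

Settle each animal's sex first, because it determines X ploidy. Ewes called as haploid lose their heterozygous sites, and rams called as diploid distort allele counts.

The main hazard is borrowing human coverage cutoffs. Theory puts X-to-autosome coverage, Rx, at 1.0 in females and 0.5 in males, but on Oar_v4.0 you should expect roughly 0.74 and 0.42, even at 10×. The human rule (XX above 0.80, XY below 0.60) would leave typical ewes unassigned, and dropping them would discard most of their sex's contribution to your X data.

1. Run samtools idxstats on the filtered BAMs and divide each chromosome's mapped reads by its length.
2. Divide the X value by each of the 26 autosomal values. Rx is the mean of these ratios, and SE is their standard deviation divided by √26.
3. Plot all 84 values before calling anything. Confirm two modes, then locate them by k-means with k = 2. The upper one should be roughly twice the lower and represents XX, even well below 1.0.
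4. Put two cutoffs in the gap. Start with XX when Rx − 1.96 × SE > 0.65 and XY when Rx + 1.96 × SE < 0.50, leaving the rest undetermined.
5. Check the calls against your dozen records, since these starting values lack independent validation. Examine animals outside both clusters for mixed DNA or chromosomal abnormalities.
6. Mask the pseudoautosomal region, then call the X as diploid in ewes and haploid in rams, retaining invariant sites. Base depth filters on the X coverage you observe in each sex.
7. For each breed, divide X diversity per callable site by its autosomal counterpart, and bootstrap genomic blocks for an interval.

The neutral diversity ratio is 0.75 with equal breeding numbers. Using few sires tends to raise it, though bottlenecks and selection also affect it.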